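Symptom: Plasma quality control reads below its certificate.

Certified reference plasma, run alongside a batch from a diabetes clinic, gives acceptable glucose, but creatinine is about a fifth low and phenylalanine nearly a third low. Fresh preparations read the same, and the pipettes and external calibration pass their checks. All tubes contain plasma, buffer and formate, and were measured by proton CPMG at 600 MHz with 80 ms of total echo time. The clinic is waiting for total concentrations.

Likely cause: Some metabolites bind plasma protein, and CPMG filters out part of their signal. Rerunning reproduces the loss, while rescaling the whole batch ignores differences among compounds and patients. When exchange is fast, the remaining peak broadens as it loses area, so the existing spectra can be corrected.

Remedy:

1. Retain the externally calibrated concentrations, adjusted for dilution, as the visible values. Never quantify against TSP in plasma, because albumin binds it.
2. Record well-shimmed standards of the metabolites and formate without protein, matching buffer, temperature and apodization.
3. Choose one resolved line per compound. Measure its full width at half maximum in Hz in the standards and every sample, deconvolving overlaps and inspecting each fit.
4. Use formate, a nonbinder, to find the shimming difference: S = formate width in sample − formate width in standard.
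5. Find each metabolite's excess width: B = width in sample − S − width in standard.
6. Apply Total = Visible × (0.567 × B + 0.9984), sample by sample. An excess of 0.45 Hz, for instance, raises 56 µM to 70 µM.
7. Confirm that the control now falls within about 10% of its certificate, and label the results as linewidth-corrected estimates.

If trouble persists: Examine the widths first, since a 0.1 Hz error moves the factor by about 0.06. If B is clearly negative, recheck the fit and standard. If totals run high, make sure nobody also applied a T₂ correction. If they remain low, check T₁ recovery, which this leaves uncorrected.

The coefficients derive from a single spectrometer. For other settings, titrate 0 to 18 g/L albumin into about 6 mM TSP with formate, and regress the ratio of protein-free to observed TSP area on B.

Limits: Corrections under about 10% may not help, and branched-chain amino acids may stay low. Withhold totals where exchange is slow, overlap prevents fitting, or the peak disappears, as tryptophan's can.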